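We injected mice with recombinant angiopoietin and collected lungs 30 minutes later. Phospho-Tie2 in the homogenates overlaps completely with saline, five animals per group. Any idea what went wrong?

Possibly nothing. Lung Tie2 is already substantially phosphorylated, so an increase can be hard to see. Assuming you used Ang1, the other suspects are poor exposure, since it clears quickly and aggregates, and dephosphorylation during harvest. Ang2 may give no increase anyway.

First test the injected lot on endothelial cells at 200 to 500 ng/mL for 15 minutes, and replace it if phospho-AKT stays flat. If it works, pilot two intravenous doses, collecting at 10 and 30 minutes. Snap-freeze immediately, lyse with fresh vanadate, then immunoprecipitate Tie2 and blot for phosphotyrosine and total Tie2, since direct homogenate blots are unreliable.

Add endothelial FOXO1 staining, or Angpt2 mRNA at around four hours, as these can reveal activation that the blot misses. A VE-PTP inhibitor makes a good positive control.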